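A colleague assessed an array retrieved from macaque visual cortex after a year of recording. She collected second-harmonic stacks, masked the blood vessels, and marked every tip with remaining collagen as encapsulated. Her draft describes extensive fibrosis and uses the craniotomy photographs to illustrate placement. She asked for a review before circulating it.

The masked vessels are the evidence this draft needs. Pia torn away at retrieval is collagenous between its vessels too, so it would still be scored as scar. Restore them, mirror their tip-facing outline, and register it to the pre-insertion photograph. Remove matching tissue from the fibrosis score, without assuming scar is absent. Evidence for this check is limited, so confirm that offset overlays agree less well. Finally, review the corresponding channels. Large spikes in late sessions favour pia displaced at retrieval over failed insertion, while weak recordings settle neither.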